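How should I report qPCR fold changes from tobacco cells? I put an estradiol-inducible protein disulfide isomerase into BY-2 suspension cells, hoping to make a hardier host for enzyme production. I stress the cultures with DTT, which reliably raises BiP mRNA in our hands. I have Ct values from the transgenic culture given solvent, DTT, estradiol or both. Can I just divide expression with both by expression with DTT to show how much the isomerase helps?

That ratio would credit the isomerase with anything estradiol does by itself. It could show protection where there is none, or hide an increase in stress signaling.

In Arabidopsis stressed by the metabolite MEcPP, estradiol can reduce unfolded protein response markers without any estradiol-inducible construct and without reducing MEcPP. The evidence is slim and may not extend to tobacco or DTT. You can find out by giving your parental cells DTT and estradiol together. A blot showing good induction will not answer the question.

Here is how I would repeat it.

1. Settle on the least estradiol and shortest treatment that dependably induce the isomerase.
2. Split parental and transgenic cultures of equal age and density into estradiol and solvent flasks, with independent biological replicates. Empty-vector cells are an even better comparator, because they also cover activation of the XVE transcription factor.
3. Add the same DTT dose to every flask and harvest together. If shaker space is tight, sacrifice the unstressed flasks to keep the parental ones.
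4. Convert each sample to Ct(reference) − Ct(BiP), so that larger values mean more transcript.
5. Within each cell line, subtract the solvent mean from the estradiol mean. The parental difference is estradiol's own log2 effect.
6. Subtract the parental difference from the transgenic difference. Call this D, and report 2^D as the fold change attributable to the transgene.
7. Get the P value and confidence interval for D from the genotype × estradiol term of a two-way ANOVA.
8. Compare the two lines on DTT plus solvent, since a gap suggests leakiness or an insertion effect.

If BiP falls equally in both, you have no evidence that the isomerase helps. If estradiol almost erases the response, move to several constitutive lines. If stressed parental cells are unaffected, with a narrow interval, your original ratio becomes much easier to defend. Restore the unstressed flasks when you need baseline effects.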